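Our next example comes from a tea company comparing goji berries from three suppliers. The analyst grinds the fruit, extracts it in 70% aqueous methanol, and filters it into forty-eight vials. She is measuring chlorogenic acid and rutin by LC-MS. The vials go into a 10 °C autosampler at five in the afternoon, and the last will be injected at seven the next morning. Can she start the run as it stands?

Yes, she can. You may remember that cooling causes trouble when goji extracts are analyzed for very apolar carotenoid esters. Zeaxanthin dipalmitate probably crystallizes as it waits in the cold, so we hold it at 20 °C with an antioxidant.

But look at what is in her vials. These are polar phenolics in aqueous methanol, and at ordinary extract concentrations they stay dissolved at 10 °C. Cooling helps preserve them. She should keep her setting, randomize the samples, include her usual quality controls, and compare the suppliers in the morning.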